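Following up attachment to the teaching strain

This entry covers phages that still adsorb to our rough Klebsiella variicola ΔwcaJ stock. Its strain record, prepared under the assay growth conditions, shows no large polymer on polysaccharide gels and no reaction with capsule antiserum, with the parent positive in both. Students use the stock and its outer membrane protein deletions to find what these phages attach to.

Rough mutants sometimes retain large polysaccharide and bind phage strongly, which calls for gels and early and late comparisons between capsule mutants. Here, capsule absence has been shown directly, so proceed normally.

1. Check that your stock matches the record, because polymer retention varies among laboratories' reports.
2. Measure adsorption at 10 and 60 minutes against cell-free controls, which correct for unrelated losses. Treat it as capsule-independent.
3. Compare the protein deletions at equal density, since lost binding identifies candidates.
4. Complement each candidate, because deletions can disturb neighbouring genes.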